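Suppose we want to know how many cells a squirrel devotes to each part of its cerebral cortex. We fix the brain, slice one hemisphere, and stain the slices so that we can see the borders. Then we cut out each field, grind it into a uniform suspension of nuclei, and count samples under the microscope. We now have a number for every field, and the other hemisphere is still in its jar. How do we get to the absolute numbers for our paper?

Open that jar, because simple addition can mislead you. Sliced, finely dissected mouse cortex can come up about 25-30% short, with nothing washed and nothing visibly left behind. Dissect the opposite cortex whole, following identical boundaries, and count it. Divide that total by your regional sum, then multiply every field by this ratio, animal by animal. You are assuming symmetric hemispheres and evenly shared loss. For mouse cortex cut at 200 μm and similarly handled, 1.4 is a tentative fallback when controls are missing. Our squirrel's larger brain needs its own measurement.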